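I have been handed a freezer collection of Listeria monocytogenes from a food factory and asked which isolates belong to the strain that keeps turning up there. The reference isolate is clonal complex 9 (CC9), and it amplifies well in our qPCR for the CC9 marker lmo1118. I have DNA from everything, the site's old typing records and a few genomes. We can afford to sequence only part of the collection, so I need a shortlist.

My instinct is to shortlist whatever amplifies, but the reference speaks only for itself. Near-identical members of its clone can lack lmo1118, probably through deletion by flanking insertion sequences. To drop an isolate, I need evidence that it belongs to another CC.

I'll take the likely alternatives from the typing records and run known positives and negatives for each assay at my samples' DNA concentration. Each cycle threshold cutoff goes just above the early cluster of true positives. A published cutoff could admit a late, wrong-CC signal and cost me a match.

Then I'll keep the CC9 positives and put the negatives through the other assays, commonest CC first, dropping only clear positives. Blank and intermediate results stay unassigned. Once their species is confirmed, those isolates get reserved sequencing slots, along with a few exclusions as a check. Positives from varied places and dates fill the rest. Genome-wide distance to the reference decides matches, and unsequenced candidates remain unresolved.

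Evidence for frequent loss rests on one clone, so I'll start by searching our own genomes for the gene.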